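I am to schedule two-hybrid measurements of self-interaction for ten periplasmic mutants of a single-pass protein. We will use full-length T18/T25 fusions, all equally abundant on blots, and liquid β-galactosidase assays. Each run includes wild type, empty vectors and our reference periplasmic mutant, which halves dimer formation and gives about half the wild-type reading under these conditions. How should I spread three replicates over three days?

The obvious worry is unstable mutants, but the equal protein levels dispose of that.

More relevant is that I'll be judging binding from an amplified output, and no amount of replication recovers a difference lost at a ceiling. Anchored MreC fusions can look normal despite real defects, perhaps because they are concentrated in the membrane or linked by other proteins. That is why its mutants are compared as free domains in the cytoplasm.

For that to happen here, the signal would have to hold steady while dimer formation fell. Our reference shows that it doesn't: half the dimer gives half the reading, in the same constructs and conditions. The assay has room to register a loss.

I'll keep the full-length fusions and grow one independent transformant of every mutant each day, alongside all three controls. That makes thirteen cultures daily. I'll subtract the empty-vector background, divide by that day's corrected wild type, and report the mean and spread.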